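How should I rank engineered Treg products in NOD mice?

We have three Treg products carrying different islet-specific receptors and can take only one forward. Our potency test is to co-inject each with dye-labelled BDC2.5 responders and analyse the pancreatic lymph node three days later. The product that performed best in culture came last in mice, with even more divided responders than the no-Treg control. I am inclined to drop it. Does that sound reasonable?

Keep it for now, because your ranking mixes division with emigration. Tregs that recognize local antigen appear to retain divided responders in the node. An effective product could then look worse than a control whose responders have already moved to the spleen and pancreas.

Rank the products on a daily series instead. First follow responders alone to find when they divide, reach the spleen and decline in the node. Then test each product and the control on consecutive days spanning those events, such as days 3, 4 and 5, with a minimum of three to five mice per arm per day. Get absolute responder counts, dye profiles and death staining from pancreatic node, spleen, pancreas and an irrelevant node, keeping Tregs outside the gate.

Favour the product giving fewer, less-divided responders across sites without more apoptosis.

Support for retention comes from a single infection model, so check it in yours. Give additional treated and control groups FTY720 daily from just before transfer, and confirm that divided responders are nearly absent from the spleen. Egress cannot readily explain any proliferation deficit that remains.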